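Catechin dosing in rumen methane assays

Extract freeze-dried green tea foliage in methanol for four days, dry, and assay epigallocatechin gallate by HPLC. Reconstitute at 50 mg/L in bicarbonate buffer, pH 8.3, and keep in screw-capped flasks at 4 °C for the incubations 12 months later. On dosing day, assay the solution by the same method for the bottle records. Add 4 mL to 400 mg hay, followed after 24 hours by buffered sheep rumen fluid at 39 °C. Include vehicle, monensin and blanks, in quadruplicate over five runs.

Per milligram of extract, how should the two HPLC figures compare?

Let's start with what the HPLC responds to, which is material absorbing at the retention time of intact epigallocatechin gallate (EGCG). The extract mass in our denominator is fixed when we weigh it, so the two figures agree only if that molecule survives storage.

At pH 8.3, a substantial fraction of its phenolic groups is ionized, and EGCG readily autoxidizes to quinones, dimers and brown products, typically over hours at room temperature. Even if we generously allow a half-life of a week in the refrigerator, a year is about fifty half-lives. We need no surviving leaf enzymes for this, and methanol extraction should leave few anyway.

Could the screw cap save us by limiting oxygen? Even pure EGCG at 50 mg/L would be only about 0.11 mM, and our extract supplies less. Cold, air-saturated water holds roughly 0.4 mM oxygen before we count the headspace, so there is plenty.

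Could products imitate the parent? Its epimer, gallic acid and most oxidation products should separate on a suitable column. We would check any small remaining peak against a spiked standard, ideally with mass detection.

So we should expect the dosing-day figure to be a tiny fraction of the original, probably below quantification. The second assay will reveal the loss, but the bottles would be testing aged oxidation products, and a null methane result would say little about EGCG. We should store the extract dry, dark and frozen, then dissolve it on dosing day. We should also drop the 24-hour alkaline wait on hay, which could destroy much of even a fresh dose.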